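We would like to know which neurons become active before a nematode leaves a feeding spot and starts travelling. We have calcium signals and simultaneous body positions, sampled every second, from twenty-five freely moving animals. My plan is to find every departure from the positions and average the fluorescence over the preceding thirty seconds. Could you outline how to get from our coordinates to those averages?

Your averages depend on the departures being real. A Gaussian hidden Markov model can declare a departure from one outlying frame, even with log-transformed inputs, so you could end up averaging activity around twitches and tracking errors.

First, derive a reversal indicator (v₁·v₂ < 0), speed and acceleration. Acceleration is |v₂−v₁|/Δt, with the minus changed to plus during reversals, and its correlation with speed helps mark dwelling. Leave out turning angle, which adds mostly reversals and noise. Take asinh of each continuous feature divided by its noise in an immobilized animal.

Next, give each state a reversal probability and a bivariate Student's t density with ν = 5 and scale matrix 0.6C. Its heavy tails keep single frames from dominating. Fit by forward-backward with one covariance C for both states and switching held at Δt/τ, starting with τ = 86,400 s. Finish with one unconstrained pass.

Finally, align fluorescence to dwelling-to-roaming transitions, averaging within animals first. The Gaussian problem is documented only qualitatively, so inspect some departures on video. Repeat with τ = 300 s to see whether your neural lead times hold.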